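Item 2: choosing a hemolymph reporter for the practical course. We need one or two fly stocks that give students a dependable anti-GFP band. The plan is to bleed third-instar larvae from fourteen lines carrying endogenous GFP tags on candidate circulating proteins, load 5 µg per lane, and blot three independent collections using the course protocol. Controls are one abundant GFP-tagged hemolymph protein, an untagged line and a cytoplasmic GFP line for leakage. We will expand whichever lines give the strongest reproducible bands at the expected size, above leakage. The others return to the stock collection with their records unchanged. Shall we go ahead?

The course needs only one or two winners from fourteen lines, so the costly mistake would be choosing a stock whose band disappears in students' hands. Missing a usable line costs very little. Some candidates may be scarce in third-instar larvae, or secreted poorly with GFP attached, but their records stay unchanged, so a blank lane will not become a claim that the protein does not circulate.

Could a strong band mislead? Bleeding can tear the fat body and carries hemocytes into the sample, either of which could contribute intracellular protein. The cytoplasmic GFP line gauges that contribution. It may not mimic every candidate's tissue distribution, which would matter more for proving secretion, but it is a reasonable benchmark for choosing a teaching sample. Antibody cross-reaction with abundant larval serum proteins would appear in the untagged line. Cleavage could release free GFP, but that runs near 27 kDa and would fail the requirement for the expected size.

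I also wonder whether 5 µg is enough, given how much of late larval hemolymph consists of storage proteins. For rare proteins it may not be, but those are exactly the ones the course should avoid. The abundant tagged control will distinguish a failed blot from a set of weak candidates. Glycosylation or processing might shift a real fusion away from its predicted size and get it passed over, which again loses only a stock that would have been harder to explain to a class.

That leaves variation from larval age, melanization and handling. Three independent collections sample that variation, and using the course protocol means the lines are judged with the same preparation and detection the students will have. Beginners will probably lose some signal, but selecting the strongest reproducible bands already gives them the best available margin. Confirming protein identity or tissue of origin would take time with little prospect of changing which stocks are most useful.

I would go ahead as planned and expand the best one or two lines.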